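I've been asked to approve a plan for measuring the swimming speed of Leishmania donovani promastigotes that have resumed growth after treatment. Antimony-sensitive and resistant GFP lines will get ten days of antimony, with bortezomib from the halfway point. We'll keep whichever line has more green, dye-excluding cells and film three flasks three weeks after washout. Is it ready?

We would be choosing on an early sign while depending on a later achievement. Such signs flatter, because they persist when the harder step fails. I remember that in gene editing, a reporter with its own promoter can light up cells that make almost none of the corrective protein.

Our stain likewise shows only membranes and retained GFP, so we could keep the wrong line and have nothing to film.

It isn't ready. Under this regimen, well-stained sensitive cultures mostly fail to regrow, while resistant ones recover from barely detectable survivors. The reason is unknown and the evidence thin. I'll pilot both lines alongside antimony-only controls, inspect washed, independent cultures weekly, and choose by the fraction multiplying at three weeks.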